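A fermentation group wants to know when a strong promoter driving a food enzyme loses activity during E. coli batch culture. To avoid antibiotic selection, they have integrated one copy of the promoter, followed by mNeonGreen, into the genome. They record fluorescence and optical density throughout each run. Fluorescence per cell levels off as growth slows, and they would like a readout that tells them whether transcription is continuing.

Fluorescence counts only molecules that survive long enough to mature. Take synthesis rate s, maturation rate m, and removal rate r, which includes degradation and dilution. The fraction that matures is m/(m + r), and mature molecules last 1/r on average, so the steady signal is

F = sm/[r(m + r)].

Once synthesis and maturation finish, the signal halves in ln(2)/r. An ssrA degradation tag raises r, provided ClpXP is present, so it buys speed but costs brightness twice.

Plasmids make s large enough to afford this. At single copy, the usual intermediate tag, AAV, can push F into the background, probably through destruction before maturation. Nor can r be borrowed from plasmid GFP, because mNeonGreen is unusually sensitive to tags.

It follows that the group should begin with the slowest common tag, ASV, expecting a half-life of roughly an hour and somewhat over half the untagged brightness.

These expectations rest on limited Salmonella evidence, and findings elsewhere are mixed. To verify them, block translation in tagged and untagged strains, correct for background and optical density, and find when their ratio halves. Repeat late in the batch.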